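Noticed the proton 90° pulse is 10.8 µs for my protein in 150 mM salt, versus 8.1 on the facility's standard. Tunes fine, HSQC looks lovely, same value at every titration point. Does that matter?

No, that is normal. Salt makes the sample conductive, which loads the coil and lengthens the pulse even when the probe is properly tuned and matched. Going from 8.1 µs on a standard to 10.8 µs in 150 mM salt is typical, particularly on a cryoprobe. Getting the same value at every point also suggests that your additions are not changing the conductivity much.

Use 10.8 µs and make sure the shaped and decoupling proton pulses are recalculated from it. On a Bruker, getprosol with your measured pulse and its power level does that. Keep the power at the facility's setting. Nitrogen and carbon pulses are much less affected by salt, so the standard values are usually fine.

The only cost is some sensitivity. If a future sample is scarce or much saltier, a 3 mm or shaped tube will reduce the loading, but with a lovely HSQC you can carry on as you are.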